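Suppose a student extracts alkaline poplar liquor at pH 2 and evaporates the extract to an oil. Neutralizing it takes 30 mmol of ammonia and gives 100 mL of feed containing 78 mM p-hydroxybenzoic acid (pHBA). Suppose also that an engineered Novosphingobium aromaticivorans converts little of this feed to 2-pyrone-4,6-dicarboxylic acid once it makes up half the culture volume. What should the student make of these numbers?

Every acid in an extract consumes base, so neutralization can add far more ammonium than the pHBA content suggests.

Question 1. How much ammonium reaches the cells?

The feed holds 7.8 mmol of pHBA, so the ratio is 30/7.8, or nearly four, against one for pure pHBA. Other acids likely explain the excess. The feed supplies about 150 mM ammonium to the culture before the medium and pH control are counted. That exceeds this organism's rough warning level of 100 mM.

Question 2. Does this show that ammonium spoiled conversion?

No, co-extracted organics could also be responsible. Compare buffered cultures given extract, pure pHBA, and pure pHBA with matched ammonium salt, all below 20 mM pHBA. If extract and salt control fail alike, reduce ammonium. If extract alone fails, target organics.

Question 3. What should change first?

Dilution comes first. Extracting at pH 5.5 and back-extracting into water lowers the ratio to about one, but is not proven to improve conversion at equal strength. Try it only if diluted feed gives too little product.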